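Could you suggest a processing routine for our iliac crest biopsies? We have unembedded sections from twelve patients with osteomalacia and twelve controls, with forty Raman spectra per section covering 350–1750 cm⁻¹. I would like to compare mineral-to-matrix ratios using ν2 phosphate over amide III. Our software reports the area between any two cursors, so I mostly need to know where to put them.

Integrating between cursors is the common choice, but in bone it counts matrix as mineral. An organic shoulder near 393 cm⁻¹, spread over roughly 380–410 cm⁻¹, overlaps ν2. It inflates the ratio proportionally most in poorly mineralised tissue, which could make your patients' deficit look milder. Moving the cursor inward leaves some organic signal, and resting the baseline on the shoulder cuts away phosphate. I would separate the two by fitting.

1. Correct for fluorescence. If a slope persists, subtract a straight line running from 370–378 to 495–505 cm⁻¹. These anchors miss both the shoulder and another matrix band at 520–545 cm⁻¹. Keep 375–500 cm⁻¹.

2. Average your spectra and fit five Gaussians, allowing no negative heights. Restrict one centre to 388–397 cm⁻¹ for the matrix. Start the phosphate centres at about 420, 430, 450 and 460 cm⁻¹, and cap their widths so that none takes over the shoulder. Adjust these settings if your data require it.

3. Refit each individual spectrum, letting heights vary while centres and widths stay close to the averaged fit.

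4. Calculate each area as 1.0645 × height × full width at half maximum. Add the four phosphate areas and divide by amide III. Leaving the matrix Gaussian out of this total is the essential step. Don't assign meaning to the four components separately.

5. Confirm that no residual bump remains at 380–410 cm⁻¹, that different starting guesses give the same total, and that the matrix area rises with amide III.

6. Note the ν1 phosphate width in both groups, because less crystalline mineral has a relatively larger ν2 band.

Should noise make the fits erratic, put your cursors at 410 and 460 cm⁻¹, retain the baseline from step 1, and state that some matrix signal remains. The fitting approach hasn't been calibrated against independent mineral content, so treat your ratios as relative measures.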